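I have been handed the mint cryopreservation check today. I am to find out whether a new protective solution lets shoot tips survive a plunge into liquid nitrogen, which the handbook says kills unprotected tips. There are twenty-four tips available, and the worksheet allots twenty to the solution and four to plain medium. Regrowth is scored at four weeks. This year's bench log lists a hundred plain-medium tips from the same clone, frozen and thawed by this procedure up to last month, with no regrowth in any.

My first question is whether four controls can be enough. If I had only the handbook's word, I would say no. Its claim might trace back to very little material, so I would have to expect some unprotected tips to recover and split the batch evenly.

The bench log answers that question, though. Those controls are recent, numerous and from our own procedure. With no survivors among n, the one-sided 95% upper bound is 1 − 0.05^(1/n), and for a hundred that comes to about 3%. Moving more tips into plain medium would tell me little that I do not already know.

I will keep the worksheet as it is, draw the four controls at random, and process everything together. At 3% survival, three or more of twenty tips would regrow by luck only about one time in fifty. I will therefore take at least three regrowing tips, with the controls dead as usual, as evidence that the solution protects. I will fix the browning scale before starting and attach the log counts to my report.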